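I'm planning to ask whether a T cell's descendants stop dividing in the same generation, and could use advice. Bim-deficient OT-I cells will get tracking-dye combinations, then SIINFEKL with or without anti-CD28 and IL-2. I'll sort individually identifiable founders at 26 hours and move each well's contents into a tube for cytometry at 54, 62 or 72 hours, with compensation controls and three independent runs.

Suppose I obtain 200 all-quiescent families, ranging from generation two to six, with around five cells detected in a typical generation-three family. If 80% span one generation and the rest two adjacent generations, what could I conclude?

That pattern would indicate that relatives stop at nearly the same generation, while different families stop at quite different ones.

The thing to weigh is incomplete recovery, since missing cells can make a family look more uniform. A complete generation-three family has eight cells, so you are seeing roughly 60%. If transfer losses are about random, you would miss a lone early-stopping cell roughly 40% of the time, and both daughters of a cell that divided once more roughly 15% of the time. Some apparently single-generation families will therefore really span two. But if broad spreads were common, sampling 60% of the cells would reveal many of them, and you have none spanning three generations among 200 families. Bim deficiency also limits selective loss through death.

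You could conclude that, in these quiescent families, descendants stop in the same or adjacent generations, consistent with a division limit set in the founder and inherited. Report the 80% as the observed figure, alongside recovery, since exact agreement will be somewhat less common.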